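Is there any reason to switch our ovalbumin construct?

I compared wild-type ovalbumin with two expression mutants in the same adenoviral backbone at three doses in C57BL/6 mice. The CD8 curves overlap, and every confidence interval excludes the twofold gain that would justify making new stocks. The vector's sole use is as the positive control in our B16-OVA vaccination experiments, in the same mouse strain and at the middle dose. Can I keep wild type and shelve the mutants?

Yes, keep wild type. An adenoviral tie can mislead when you use it to judge an antigen destined for another platform or for people. A strong vector can conceal a better design even after dilution, possibly because each transduced cell still produces plenty of antigen. In that situation you would retest in something weaker, such as low-dose mRNA, before dropping anything.

Your construct, however, will only ever be used in this vector, in this mouse strain, at a dose you tested. You have measured exactly the performance that matters. An advantage that appeared only with mRNA or in human dendritic cells would do nothing for your positive control, so looking for it would waste animals.

Finish in the ordinary way. Record each mutant-to-wild-type ratio of geometric mean responses at the working dose, with its confidence interval, and note that the upper limits are below two. Freeze the mutant plasmids and carry on with your existing stock. Describe the result as no worthwhile gain in this adenoviral vector in C57BL/6 mice.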